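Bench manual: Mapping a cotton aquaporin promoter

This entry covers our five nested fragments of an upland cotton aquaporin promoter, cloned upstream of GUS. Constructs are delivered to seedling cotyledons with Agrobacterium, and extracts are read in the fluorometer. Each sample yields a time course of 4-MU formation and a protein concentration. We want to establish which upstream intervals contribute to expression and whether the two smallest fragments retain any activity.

A transient GUS reading reflects delivery and the plant's reaction to infection as well as promoter strength. An unmodified tobacco protocol can therefore leave functional fragments at background in cotton.

1. Select a single strain for the series, since this matters most. Start with LBA4404 for faint fragments: it offers approximately tenfold the activity of GV3101 and fourfold that of EHA105. It also induces wound genes most strongly, so take EHA105 when infection could obscure stress regulation. These estimates rest on sparse data, so verify them with one construct. In another host or tissue, compare all three for signal and stress.

2. Suspend cells at OD600 0.8–1.0 in half-strength MS, pH 5.8, containing 3% sucrose and 165 µM acetosyringone. Substantially more or less inducer can reduce expression.

3. Degas briefly, add 0.01% Tween 20, and inoculate every seedling alike. Tween improves expression without extra wound induction. Keep 0.03–0.05% Silwet L-77 for insufficient signal, because it boosts both. The additives were tuned for EHA105 and need confirming with LBA4404.

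4. Pilot the full-length and weakest fragments at three, four and five days. Harvest when the weakest stands furthest above background and tissue is still healthy, since that fragment is most easily missed.

5. Use intron-containing GUS so that bacteria contribute no reporter activity. Sample three or more seedlings per construct, because pieces of one cotyledon are only technical replicates.

6. Express activity as 4-MU per minute per milligram of protein. Subtract the value for a promoterless vector in the same strain to remove background.

7. Quantify wound induction by qRT-PCR as 2^(−ΔΔCt). Here ΔCt is Ct(GhWRKY40) minus Ct(GhUBQ7), and ΔΔCt is inoculated ΔCt minus untreated ΔCt.

8. Retest important deletions that remove W-boxes or other defense motifs under milder conditions, such as EHA105 with Tween. The activity they lose may have been driven by infection.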